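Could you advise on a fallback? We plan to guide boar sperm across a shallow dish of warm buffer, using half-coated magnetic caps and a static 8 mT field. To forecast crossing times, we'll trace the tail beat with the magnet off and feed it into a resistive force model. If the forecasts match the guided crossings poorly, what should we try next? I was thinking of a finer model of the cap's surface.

Before refining the cap, notice that your model borrows a stroke from one mechanical setting and replays it in another. Living motors needn't cooperate with that. Their motion comes from a balance between internal forces and external loads, so a new restraint can produce a new stroke, which no improvement in the drag calculation will recover.

Your new restraint is the field's hold on the head. Capped bull sperm can swim about 1.6 times faster under a static 5–10 mT field, at the same beat frequency. The reason is probably a waveform change when head yaw is restrained, since suppressing yaw with a prescribed beat predicts only a few percent. If boar sperm behave similarly, your crossing times will be too long, and you could end up fitting a falsely low drag to compensate.

That is only a suspicion for boar, so next I would measure whether steering changes propulsion. Take three-second recordings at about 500 frames per second, with and without 8 mT. Extract path speed, beat frequency and distance per beat. Then toggle the field while following one cell, and check that empty caps don't drift. If the effect carries over, distance per beat should rise and fall with the field while frequency holds steady. In either case, base your forecasts on progress across the dish measured with the field on.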